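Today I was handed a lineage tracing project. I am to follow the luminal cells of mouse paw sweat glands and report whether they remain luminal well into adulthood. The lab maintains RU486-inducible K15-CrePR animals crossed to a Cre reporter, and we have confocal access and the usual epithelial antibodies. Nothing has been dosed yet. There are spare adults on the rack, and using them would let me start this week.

What I need above all is a starting label confined to luminal cells, and those adults are unlikely to give me one. K15 activity seems to broaden as the gland matures, so adult RU486 also marks myoepithelial cells. They cycle slowly and would still be there at harvest, where I could mistake them for luminal offspring. Could I shorten the treatment? Two days is already enough to mark them, and postponing it is unlikely to help. I need to induce during morphogenesis and lengthen the chase, so I will set up matings.

1. I will work out a tolerable pup dose and give RU486 each day from postnatal day 5 to day 9. I won't drift later, since the transition between days 9 and 21 is unmapped.

2. I will take baseline paws from part of each litter on day 22 and stain for luminal K18 and myoepithelial p63.

3. From confocal stacks, I will calculate an off-target fraction per animal, which is the labeled myoepithelial count over the total labeled coil count. I can continue if it is close to zero and luminal labeling is clearly above vehicle background. If not, I will try less drug on the same days or validate another luminal driver.

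4. I will leave the induced siblings without further treatment until the endpoint, probably day 180. Vehicle litters will age alongside them in separate cages to reveal any recombination that accumulates without drug.

5. I will tally coil, duct and epidermis separately and compare endpoint with baseline. I will entertain a fate change only if initial mislabeling and leak together cannot account for the marked myoepithelial cells.

I shouldn't treat the window as guaranteed. Other groups have had mixed results, and tdTomato can expose recombination that LacZ misses. That gives the spare adults a use: I will induce a few with the same reporter and check that both layers label in our hands.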